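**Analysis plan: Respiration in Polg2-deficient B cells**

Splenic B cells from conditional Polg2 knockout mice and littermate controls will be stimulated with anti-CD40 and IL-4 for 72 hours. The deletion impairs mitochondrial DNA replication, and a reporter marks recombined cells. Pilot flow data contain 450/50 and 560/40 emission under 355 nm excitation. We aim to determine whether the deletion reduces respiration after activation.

The obvious analysis is to calculate FAD/(NAD(P)H+FAD) and treat a lower value as lower respiration. That rule suits acute inhibition, but could rank these genotypes backwards. Chronic mutants may miss nearly all the NAD(P)H increase of activation, giving a higher ratio while consuming less oxygen.

Our primary outcome will therefore be the NAD(P)H change from baseline to plateau after oligomycin, titrated around 10 µM. A high ratio with little response, alongside a clear rise in controls, will be read as evidence of impairment.

Resting cells of each genotype will show whether the activation gain is missing. We will compare matched subsets and use reporter-negative cells as internal controls, after confirming that labels affect neither channel.

Because glucose can change the genotype gap, aliquots will equilibrate for 45–60 minutes with and without it and be acquired at constant temperature. We will report median NAD(P)H (450/50), median FAD (560/40), and the ratio calculated from them.

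Support for the reversal is limited and varies among laboratories. We will estimate its size from our controls and confirm the defect by oxygen consumption.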